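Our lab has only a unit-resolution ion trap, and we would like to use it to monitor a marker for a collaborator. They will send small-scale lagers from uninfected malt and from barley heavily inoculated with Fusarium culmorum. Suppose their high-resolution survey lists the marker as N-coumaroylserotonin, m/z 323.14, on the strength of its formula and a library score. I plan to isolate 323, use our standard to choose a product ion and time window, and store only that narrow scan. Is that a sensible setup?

Keep the full product-ion scan and the whole gradient for now. The elevated marker in this kind of lager is an isomer of N-coumaroylserotonin, which your collaborator's accurate precursor mass cannot reveal and a library score can conceal. It has a different retention time and gives 131.05 where the standard gives 147.04. Both your narrow scan and your time window could therefore exclude it.

Your trap can easily tell those fragments apart. Inject an infected-malt extract, then the same extract with standard added, fragmenting 323 with a scan range that covers both ions. Plot 131 and 147 against time. If the native peak carries 131 and stands apart from the added 147 peak, tell your collaborator to change the entry to a putative oxygenated cinnamoyl-serotonin derivative.

For monitoring it, start by trying 323.1 → 131.05, at nominal mass, around the native peak's own retention time. That choice comes from a high-resolution spectrum, so check its sensitivity and selectivity on your trap with both beer types. Narrow the acquisition when those injections support it.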